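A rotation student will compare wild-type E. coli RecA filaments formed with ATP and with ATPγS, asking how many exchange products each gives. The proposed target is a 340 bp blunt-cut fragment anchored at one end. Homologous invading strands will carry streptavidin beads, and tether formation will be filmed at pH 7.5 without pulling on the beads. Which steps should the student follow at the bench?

1. Replace the fragment with a two-tailed target. Cover the middle of a 5′-digoxigenin anchor with an outgoing strand, leaving 35–40 nucleotides bare at both ends and complementary to the invading strand. This matters most, because short blunt targets yield about threefold fewer stable tethers at pH 6.5. At pH 7.5, informal experience suggests virtually none, which would leave nothing to compare.
2. Gel-purify before and after annealing, to remove free anchor that could hybridize directly with the invading strand.
3. Preform each set of filaments for 30 minutes at 37°C, then film for 15 minutes. Log every encounter over 200 ms, since these form the denominator.
4. Rinse with buffer containing neither RecA nor nucleotide, so that only stable tethers remain. Expect roughly 10–20% of encounters to last.
5. Run RecA-free controls for both nucleotides, because background is 1–3% ordinarily and about 5% with ATPγS.
6. Treat ATPγS chambers with 0.025% SDS, since bound RecA alters bead motion.
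7. Not every survivor is a product, so count only those moving like a full-duplex standard, and compare these counts per encounter between the nucleotides.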